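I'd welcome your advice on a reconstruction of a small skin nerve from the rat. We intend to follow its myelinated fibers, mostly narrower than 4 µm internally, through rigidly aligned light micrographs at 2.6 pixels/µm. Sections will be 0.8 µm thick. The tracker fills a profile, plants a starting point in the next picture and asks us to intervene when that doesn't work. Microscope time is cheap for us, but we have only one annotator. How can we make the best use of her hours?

Most people would begin by giving her every second or third picture. In your material that means about a third more interventions, or nearly half more, respectively. The tracker fails so much more often at each step that the shorter stack costs more to correct.

The narrow fibers account for most failures and suffer most from skipping. The best explanation for the spacing penalty is that profiles drift or deform across the gap until the starting point misses them, while the special difficulty of narrow fibers could reflect either coarse pixels adding to their smallness or their physical size alone.

Start by checking one section. Measure the areas within the sheaths, apply d = 2√(area/π), and confirm that most diameters fall below about 4 µm. Estimate her interventions on the full series as axons multiplied by images, divided by twenty. Add review time for traces that slip unnoticed into neighbors or pale spaces between sheaths.

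A 1.6 µm spacing would deserve consideration if imaging were your main expense. Since annotation is, photograph and trace every section.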